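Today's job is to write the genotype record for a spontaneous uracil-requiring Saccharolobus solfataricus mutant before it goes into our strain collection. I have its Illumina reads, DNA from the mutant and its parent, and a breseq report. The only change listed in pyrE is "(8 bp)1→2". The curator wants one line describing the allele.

I am tempted to write "eight-base frameshift", but this species is full of active insertion sequences. Many duplicate their landing site, and because short reads cannot span the element, breseq may report that duplication alone. Eight bases is a plausible target length, so my draft will say "probable element insertion". I will amplify across the site in mutant and parent, allowing extension for several kilobases. A gain of roughly a kilobase would support insertion, while nearly equal bands would support a simple duplication. Sequencing both ends of the product will settle the entry.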